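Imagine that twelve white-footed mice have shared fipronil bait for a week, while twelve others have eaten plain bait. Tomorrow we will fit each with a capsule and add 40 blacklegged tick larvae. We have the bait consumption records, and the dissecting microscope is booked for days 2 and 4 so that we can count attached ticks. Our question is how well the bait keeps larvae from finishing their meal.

Think about where a successful larva ends up. It drops off the mouse, so that is where we must catch it. Subtracting our two microscope counts would tend to exaggerate protection, because many feeders are never seen and latecomers conceal departures. Meanwhile, the dead stay fastened in place. With incomplete control, the error might be ten points or more, although the evidence is too thin to supply a correction factor. You can check by calculating both ways.

We therefore give every mouse its own wire cage over a moat. Starting on infestation day, we collect twice daily through day 4, or longer if feeding continues. Call the mean replete catch per control mouse C, and per treated mouse T. Efficacy is 100 × (C − T) / C. About eight weeks later, we repeat that calculation with the nymphs that emerge, capturing delayed deaths.

Remember that shared bait, too. One light eater could produce every survivor. Our replicate is the mouse, and we show each treated animal's catch beside its plasma fipronil sulfone.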